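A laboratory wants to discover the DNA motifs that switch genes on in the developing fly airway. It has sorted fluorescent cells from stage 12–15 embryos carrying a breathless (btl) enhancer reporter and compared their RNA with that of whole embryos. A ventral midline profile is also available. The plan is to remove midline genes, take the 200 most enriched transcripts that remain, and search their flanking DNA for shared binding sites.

A sorted profile pools RNA from every cell bright enough to pass the gate. With a btl reporter, these include amnioserosa, lateral ectoderm and endoderm, which a microscopist following tubes easily overlooks. Removing midline genes leaves all three, so the search could return a convincing amnioserosa motif.

Establish the input list first. Image the construct at high gain at each collected stage and list every fluorescent tissue. Then measure sorted-to-embryo qPCR ratios, at several gates, for trachealess, a marker of each other labelled tissue, and mesodermal twist.

An exclusive marker's enrichment is roughly p/f, the target's RNA share in the sort divided by its share in the embryo. Pure trachea would give ten- to twentyfold, but expect nearer twofold for trachealess. That expectation rests on one reporter, and expression elsewhere also lowers the ratio, so judge the markers together.

Lingering twist calls for tighter gates. Off-target markers that rival trachealess call for another enhancer, or two labels overlapping only in trachea, validated afresh. With the existing data, search only beside genes whose tracheal expression is confirmed by staining.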